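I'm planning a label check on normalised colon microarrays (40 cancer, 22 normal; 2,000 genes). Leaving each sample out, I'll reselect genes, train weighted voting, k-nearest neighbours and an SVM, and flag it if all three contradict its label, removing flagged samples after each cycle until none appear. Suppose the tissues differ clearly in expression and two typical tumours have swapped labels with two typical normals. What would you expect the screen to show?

The screen depends on whether the training labels remain good enough to recover the tissue difference. After the swaps, the group labelled cancer contains 38 tumours and two normals, while the group labelled normal contains 20 normals and two tumours. Contamination of 5% and 9% shrinks the difference between class means by about 14% and adds some spread. With clearly distinct tissues, the informative genes should still rank highly.

One concern is that the wrong labels could shelter each other. When a swapped sample is left out, however, its own label influences neither gene selection nor training. A tumour labelled normal then faces 38 correctly labelled tumours and just one sharing its error. That one could mislead a single-nearest-neighbour classifier if it happened to be closest, but would be outvoted with k of three or more. Weighted voting and a reasonably regularised SVM should likewise follow the majority.

The opposite concern is that chance errors could discard good samples, with repeated removal eroding the classes. The three classifiers share data, so their errors are correlated and unanimity is not a guarantee. Even so, a correctly labelled sample would generally have to resemble the other tissue to fail all three. An unusual biopsy, such as one with little tumour content, might do so, but clear separation leaves few such cases. Removing the swapped samples also sharpens the boundary, making a cascade unlikely.

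The screen should therefore flag all four swapped samples, most likely in the first cycle, with the two true tumours called cancer and the two true normals called normal. Few or no correctly labelled samples should be flagged, and the procedure should stop after another cycle or two with about 58 samples remaining.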